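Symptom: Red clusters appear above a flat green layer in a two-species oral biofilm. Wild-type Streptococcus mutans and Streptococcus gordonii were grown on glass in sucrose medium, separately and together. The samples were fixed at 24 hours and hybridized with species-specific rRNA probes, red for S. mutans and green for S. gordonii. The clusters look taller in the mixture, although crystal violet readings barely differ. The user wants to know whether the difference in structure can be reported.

Assessment: Yes, provided it holds up under ordinary replication and image checks.

Red clumps deserve suspicion when cells carry a fluorescent protein construct while building the biofilm. An mCherry construct can cause aggregation in one S. mutans isolate and spare another, although the evidence is limited. In that setting, each isolate is made in both colors and imaged alone before a pair is selected.

These samples received their colors after fixation. The probes were absent throughout growth and cannot have directed it, so there is no reason to construct reporter strains or repeat the cultures with exchanged colors.

Action:

1. Examine the single-species samples after hybridization with both probes. Each should light up only in its expected channel. Use a nonsense probe to judge background binding.
2. Confirm with a general DNA stain that cells inside the clusters also have probe signal. If the centers are unlabeled, improve permeabilization before measuring volume.
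3. Check that single and mixed cultures started with the same total inoculum and went through identical fixation and washing. Processing can shrink a biofilm, so comparisons need matched handling.
4. Acquire stacks at five or more positions chosen in advance, and repeat with at least three independently grown sets. Keep the settings for each channel constant.
5. Calculate height, volume per area and overlap for each species. Look at vertical sections to establish whether the red clusters rest on the green layer or reach the glass through it.
6. Compare each species in the mixture with that species alone, treating each independent experiment as one replicate.

Interpretation: Similar crystal violet readings do not contradict taller clusters. That assay measures total retained stain and says little about where the material sits. If the height difference recurs across experiments, report it as a change in architecture associated with growing the species together.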